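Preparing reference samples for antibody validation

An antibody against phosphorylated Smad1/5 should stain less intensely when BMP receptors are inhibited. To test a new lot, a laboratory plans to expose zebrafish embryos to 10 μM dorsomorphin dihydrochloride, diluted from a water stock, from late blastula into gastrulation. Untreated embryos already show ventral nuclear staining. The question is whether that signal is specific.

The inhibited reference should be made from embryos dechorionated before treatment. Peeling them after fixation, as is customary for immunostaining, comes too late. With chorions present, this regimen reportedly loses much of its dorsalizing effect, so persistent staining could lead to the rejection of a good antibody.

Digest the chorions of both reference and control embryos at roughly 3 hours post fertilization with 0.5 mg/mL pronase. Once the first ones crumple, wash three times with E3 and keep the embryos submerged over a thin bed of 1% agarose. At sphere to dome, supply 5 μL of 10 mM stock per 5 mL of E3, substituting water for controls. Incubate at 28°C away from light, then fix.

Dorsalization should be moderate, so some staining may remain. Confirm elongation in siblings at early somite stages before judging the antibody.

The chorion's influence is known only from one laboratory and was not quantified. It need not apply to the free base in DMSO. A clutch divided into intact and dechorionated groups, each with drug or vehicle, will test either formulation.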